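I'd have counted every bacterial colony that clears milk agar as self-sufficient on protein, and I'd have overcounted. The halo mostly reflects one secreted enzyme. Some mutants make it normally but lack a second that growth requires, and live off their neighbours' supply.

My reading on algae runs alike. After months in storage, they can give a respectable fluorescence estimate of photosynthetic efficiency with no detectable electron transport under light. Either way, one working component gets credited with the whole job.

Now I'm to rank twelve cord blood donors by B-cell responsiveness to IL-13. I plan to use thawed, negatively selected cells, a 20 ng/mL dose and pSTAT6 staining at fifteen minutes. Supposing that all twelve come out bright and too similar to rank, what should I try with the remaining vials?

Bright pSTAT6 would be my halo, or my fluorescence estimate, with gene induction still untested. Calling everyone a good responder could hide real failures, and finer phosphorylation measurements probably wouldn't expose them.

In peripheral blood B cells, a truncated IL-13Rα1 varies by donor and suppresses later responses while still delivering pSTAT6. For cord blood that's only my suspicion, so I need to compare early and late readings directly.

I'll pilot several doses at 24 and 48 hours, measuring the percentage of live B cells with CD23, minus that in untreated cells cultured equally long. If donors with matching pSTAT6 separate reproducibly, I'll rank on CD23 induction and relegate phosphorylation to a second column.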